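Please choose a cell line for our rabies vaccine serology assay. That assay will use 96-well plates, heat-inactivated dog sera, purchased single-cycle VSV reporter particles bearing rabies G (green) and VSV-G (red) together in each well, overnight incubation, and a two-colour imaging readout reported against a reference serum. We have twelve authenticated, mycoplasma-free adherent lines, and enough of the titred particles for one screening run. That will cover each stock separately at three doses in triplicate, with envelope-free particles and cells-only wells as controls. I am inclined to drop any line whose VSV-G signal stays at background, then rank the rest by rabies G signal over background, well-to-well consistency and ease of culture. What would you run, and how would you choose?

Twelve lines, two stocks, three doses and triplicates come to 216 wells, or about 290 with controls, so the screen fits on three or four plates. My main question is whether testing the stocks separately predicts how they will behave together.

A well holds roughly 30,000 cells, and I need perhaps 500 to 1,000 positive cells of each colour, which gives a counting error of 3 to 4%. Each stock then infects only 2 to 3% of cells, and about one cell in a thousand receives both. Competition should be smaller than my pipetting error, and single-cycle particles cannot spread to amplify it. Interferon could matter in some lines, but overnight expression after simultaneous entry leaves it limited opportunity. I am fairly confident that mixed wells would not change the ranking.

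Could my VSV-G filter discard a good line? One might admit rabies G particles and resist VSV-G, though that would be unusual. I could not use it anyway, because I need red signal in every well to distinguish specific neutralisation from toxicity or general inhibition. Carried-over VSV-G could masquerade as rabies entry, but the envelope-free particles give me an estimate of that background, while cells-only wells reveal autofluorescence.

A very bright line could also flatter itself through saturation, which three doses should expose. Dog serum may affect lines differently, but heat inactivation removes most complement activity, the red channel flags nonspecific effects, and reporting against the reference should absorb much of any difference in sensitivity.

I will run the screen as designed, drop lines whose VSV-G signal stays at background, and rank the rest on rabies G signal over background at doses where the response is still proportional. Among those with similar signal and consistency, I will take the easiest to grow.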